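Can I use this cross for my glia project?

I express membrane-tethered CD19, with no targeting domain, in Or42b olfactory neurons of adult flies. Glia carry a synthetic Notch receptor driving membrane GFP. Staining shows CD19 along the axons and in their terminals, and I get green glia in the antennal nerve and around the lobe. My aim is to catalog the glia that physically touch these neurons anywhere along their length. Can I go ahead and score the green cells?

The usual approach is to express the ligand, subtract background and score reporter-positive cells. Its flaw appears when those cells are taken to be synaptic partners, because the receptor can also respond at nonsynaptic contacts. Even a neurexin fusion that looks well localized to active zones can label projection neurons of the wrong glomeruli. Someone mapping synapses should start with synaptobrevin or syndecan fusions and verify that known non-partners stay dark.

You, however, are asking which glia touch the neurons anywhere. A glial cell wrapped around an axon shaft is a correct answer, and ligand spread over the whole membrane is what you need. Concentrating it at synapses could cost you real contacts. Keep your construct and score in the ordinary way.

1. Raise experimental flies alongside siblings that have the receptor and reporter but lack the ligand driver. Match their age and temperature.
2. Confirm that the ligand driver is confined to the intended neurons in the tissue you image, and that CD19 is present along the whole stretch you will score.
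3. Image both genotypes with identical settings. Use the controls to set a GFP threshold before looking at the experimental counts.
4. Identify positive glia with Repo staining, and classify them by position and shape. GFP spreads over the whole responding cell's membrane, so it identifies the cell without locating the contact.
5. Stain for tagged receptor before concluding that a glial class makes no contact, since weak expression could leave it dark.
6. Report the fraction of hemispheres showing each class, with the control values next to it.

Results with these systems are mixed across labs, so check in your own images that green processes really lie against CD19-positive axons. Describe the result as a catalog of contacting glia, which is the question this cross is suited to answer.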